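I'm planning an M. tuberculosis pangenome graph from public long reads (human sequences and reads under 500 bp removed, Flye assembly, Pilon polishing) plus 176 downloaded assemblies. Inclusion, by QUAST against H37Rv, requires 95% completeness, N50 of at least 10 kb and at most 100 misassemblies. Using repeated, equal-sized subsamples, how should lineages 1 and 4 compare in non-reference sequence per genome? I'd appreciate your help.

The comparison starts from the position of H37Rv, which belongs to lineage 4. M. tuberculosis acquires essentially no DNA horizontally, so non-reference sequence consists mainly of ancestral regions lost on the way to H37Rv, together with IS6110 insertions, duplications and rearranged PE/PPE genes. Lineage 1 retains TbD1, about 2 kb missing throughout lineage 4, and has diverged further at variable loci. Lineage 4 isolates share more of the reference's history, although many still carry RvD regions that H37Rv lacks.

One concern is that QUAST counts real structural differences as misassemblies, so the cap could preferentially remove lineage 1. To erase the contrast, ordinary lineage 1 genomes would need to exceed about 100 qualifying breakpoints. Extensive misassemblies normally involve discrepancies above 1 kb, which excludes SNPs and most repeat-length changes. In this largely collinear species, large indels and IS6110 differences should produce roughly several dozen. The cap may trim a tail, which rejection counts by lineage would reveal, but is unlikely to reverse the ranking. Likewise, 95% completeness allows about 220 kb to be missing, far more than normal lineage deletions.

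Assembly quality is the other consideration. An N50 of 10 kb admits assemblies that lose repetitive sequence, and Pilon works best with accurate short reads. However, most Flye assemblies should far exceed that floor, and residual errors are chiefly tiny indels. Counting segments of at least 50 bp and checking the result in near-complete assemblies should keep these effects small.

Lineage 1 should therefore show more non-reference sequence per genome than lineage 4, with a rough excess of a few to a few tens of kilobases, depending on how repeats are counted, and some overlap between isolates. Sum the non-reference bases along each genome's own path. Dividing a subsample's total unique sequence by its size would instead largely reflect diversity within that subsample. The excess describes distance from H37Rv and does not by itself imply a more open pangenome.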